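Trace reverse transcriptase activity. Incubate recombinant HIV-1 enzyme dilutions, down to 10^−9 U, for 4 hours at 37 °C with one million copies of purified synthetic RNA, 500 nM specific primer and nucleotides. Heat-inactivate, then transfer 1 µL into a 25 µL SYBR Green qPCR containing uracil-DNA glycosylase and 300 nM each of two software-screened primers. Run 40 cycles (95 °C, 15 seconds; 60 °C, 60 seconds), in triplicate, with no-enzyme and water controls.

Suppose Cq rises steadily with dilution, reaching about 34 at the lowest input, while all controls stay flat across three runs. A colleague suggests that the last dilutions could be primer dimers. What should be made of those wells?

Let's ask what primer dimers would need in order to fool us. SYBR Green would certainly report them, and Cq 34 is where they often appear. But our no-enzyme wells contain the same qPCR primers, polymerase, RNA and carried-over RT primer. If those ingredients made detectable dimers, the controls should rise too, and they stay flat through 40 cycles in three runs. That puts background at least six cycles later, very roughly fiftyfold lower. We would also expect dimers to set a floor, with the last dilutions bunching at one Cq, whereas ours keep climbing.

Could the reverse transcriptase itself make a primer artefact? It can extend DNA primers, but it meets the qPCR pair only after heat inactivation. Any amplifiable side product made earlier would still reflect enzyme activity. Nor is the sensitivity implausible: 10^−9 U is roughly hundreds of enzyme molecules, which have four hours to make the tens of copies we need in the transferred microlitre.

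So we should count those wells as real reverse transcriptase activity. A melt curve matching the high-input product would be an easy confirmation for our colleague, but nothing here justifies discarding the last dilutions.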